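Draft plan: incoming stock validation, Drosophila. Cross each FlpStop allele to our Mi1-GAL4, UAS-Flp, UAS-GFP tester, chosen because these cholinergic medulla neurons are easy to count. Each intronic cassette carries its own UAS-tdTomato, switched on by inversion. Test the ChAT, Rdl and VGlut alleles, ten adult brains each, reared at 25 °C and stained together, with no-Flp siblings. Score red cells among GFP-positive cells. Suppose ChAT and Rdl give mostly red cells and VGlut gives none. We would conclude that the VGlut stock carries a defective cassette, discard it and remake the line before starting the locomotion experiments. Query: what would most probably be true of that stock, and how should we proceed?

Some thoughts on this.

A red cell requires Flp to reach and invert the cassette, and GAL4 then to transcribe tdTomato at that genomic site. GFP confirms GAL4 activity, while the ChAT and Rdl results show that Flp and detection work. Shared rearing and staining make a technical failure unlikely, and ten entirely negative brains argue against chance. The failure would therefore be specific to the VGlut insertion, but that does not yet mean its sequence is defective.

The three loci differ in a relevant way. Mi1 neurons are cholinergic and receive GABAergic inhibition, so ChAT and Rdl should be active in them, whereas VGlut should be off. Because tdTomato has its own UAS promoter, it might seem independent of the host gene. It nevertheless sits within that gene's chromatin, and a repressed locus can restrict access by Flp, silence the reporter after inversion, or both. An intact cassette could thus remain dark in Mi1 and work well in glutamatergic neurons. The two positive alleles do not control for this, and no-Flp siblings would be dark under either explanation.

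A damaged recombination site or reporter remains possible, but this cross cannot distinguish it from local silencing. Remaking the line at the same site could simply reproduce the negative result.

The stock is more likely intact than defective, with the cassette inaccessible or silent in Mi1, although that is an inference with moderate confidence. Keep it and repeat the test with a glutamatergic driver such as OK371-GAL4, scoring motor neurons or, ideally, the cells intended for the locomotion experiments. Red cells there would validate inversion and reporting. If those cells also stay dark, check the cassette and its inverted junction by PCR and sequencing before remaking the line.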